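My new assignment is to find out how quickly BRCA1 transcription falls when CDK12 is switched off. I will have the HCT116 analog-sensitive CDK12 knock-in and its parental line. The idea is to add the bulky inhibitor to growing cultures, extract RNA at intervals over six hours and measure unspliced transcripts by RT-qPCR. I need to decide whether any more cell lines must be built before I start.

This line does have a shortcoming that I should think through. When its isolated nuclei are given an ATP analog for substrate mapping, the labeling is too weak to pick up even the known substrate. For that job I would express additional analog-sensitive CDK12.

Here, though, the inhibitor goes onto living cultures and I measure RNA. Nothing depends on the kinase transferring a label, so weak labeling cannot affect my result. Extra kinase could also change the response to inhibitor, which is exactly what I am trying to time. Endogenous expression suits the question.

That leaves the ordinary design work. I'll pair each time point with a vehicle control and treat the parental cells identically, to catch drug effects unrelated to the engineered kinase. Intronic primers also amplify genomic DNA, so I need DNase treatment and controls without reverse transcriptase. I'll use independent biological replicates and normalize to a stable reference RNA.

No new line is needed. I'll thaw the knock-in and its parent and run the time course as proposed.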